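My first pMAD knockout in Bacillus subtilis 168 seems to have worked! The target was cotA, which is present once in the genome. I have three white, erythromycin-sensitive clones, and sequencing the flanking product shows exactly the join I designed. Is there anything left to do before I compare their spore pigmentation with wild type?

Run a PCR with both primers inside the deleted part of cotA, in sequence unique to it. Even a single-copy gene can acquire a copy elsewhere during pMAD construction, and your junction and marker checks would miss it. Evidence on how often this happens is lacking, but checking is cheap.

Call a clone a knockout only if that product is absent, wild type gives it, water stays blank, and another locus amplifies from the same clone's DNA. Restreak any positive clone, test a fresh preparation, and throw it out if the band remains.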